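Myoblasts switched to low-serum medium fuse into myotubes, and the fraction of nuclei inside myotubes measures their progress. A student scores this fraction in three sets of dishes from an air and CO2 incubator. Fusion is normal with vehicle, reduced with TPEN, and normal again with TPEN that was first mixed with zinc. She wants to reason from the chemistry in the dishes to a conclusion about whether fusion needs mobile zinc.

Most would first credit zinc, but consider what TPEN binds. Its log stability constants are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Oxygen converts captured Cu(I) to Cu(II), so even tightly held copper can drain into TPEN. Slowly dissociating zinc blocks that capture. Either metal therefore predicts her three results.

Separating them requires removing copper alone. She should run vehicle, TPEN, the cell-permeant Cu(I) chelator PSP-2, and PSP-2 carrying equimolar Cu(I) together, at nontoxic doses. If PSP-2 reduces fusion only when unloaded, copper is implicated, and TPEN cannot establish a role for zinc.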